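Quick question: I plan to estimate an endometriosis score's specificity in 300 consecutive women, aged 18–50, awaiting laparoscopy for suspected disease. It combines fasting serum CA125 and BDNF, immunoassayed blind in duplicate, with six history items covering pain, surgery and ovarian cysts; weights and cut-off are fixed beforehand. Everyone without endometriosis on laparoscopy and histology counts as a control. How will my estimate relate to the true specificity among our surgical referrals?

Your estimate is the fraction of surgical controls scoring below the cut-off, so I'd follow both the score and the control label. CA125 reaches the blood from endometriosis, but also with menstruation, adenomyosis, fibroids and other cysts. Women with those conditions may also score on your history items. They are real false positives in your referral population, and consecutive enrolment keeps them in the right proportions. With the weights and cut-off fixed, there is no optimism from fitting.

In the tube, most serum BDNF is released from platelets during clotting, so a short clotting time leaves some behind, and processing and assay calibration can shift the reading further. A systematic shift would move women across a fixed cut-off. However, BDNF is one of eight inputs, and if you use the handling and assays specified for the score, you are measuring its performance as it would be used.

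The label can lose something too. A small or hidden lesion may be overlooked, left unbiopsied or missed in the sections, putting an affected woman among the controls. Suppose true specificity is 90% and a tenth of your controls have missed disease. If 30% of those women score positive, you would observe 88%, and if 50% do, 86%. Missed disease tends to be subtle and superficial, with little CA125 elevation and no endometrioma, so the smaller shift is more likely. A large bias would need many missed cases that also score highly.

Your estimate should therefore be close to the true specificity among your surgical referrals, perhaps a point or two low. Its precision depends on the number of controls: if roughly 100 of the 300 qualify and specificity is near 90%, the 95% interval will be about six points either way, probably exceeding any bias. The design is sound for that population.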